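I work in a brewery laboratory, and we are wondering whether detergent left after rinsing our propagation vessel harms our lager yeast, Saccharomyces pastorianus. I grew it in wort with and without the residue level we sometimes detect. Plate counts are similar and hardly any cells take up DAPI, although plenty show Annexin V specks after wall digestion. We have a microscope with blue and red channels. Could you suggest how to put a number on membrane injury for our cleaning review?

Base your number on specks that lie away from bud scars. In baker's yeast, these scars bind Annexin V even without stress, so an overall count partly reflects how many cells have budded. That is often about half. A clean-wort subtraction cannot fix this if residue changes the age mix or injures cells whose scars already stain.

First, validate the pattern. The evidence is narrow, comes from wall-digested cells, and may not transfer to lager yeast. Run the staining below on a clean culture and see whether most specks sit on scars.

Next, grow matched cultures with and without residue, starting with a three-hour exposure. Transfer the cells to buffered 1.2 M sorbitol containing about 50 µg/ml Zymolyase 100T. Try 60–90 minutes at room temperature, and tune this until Annexin V gets in without the scars disappearing. Give them 20 minutes in red Annexin V, then stain chitin with Calcofluor white. Capture both colors from the top to the bottom of each cell.

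Take the most care over scoring. A speck on a chitin ring belongs to a scar and does not count. A speck on a solid chitin spot does count, because wounds attract chitin, and you should check that residue adds specks of this kind. Your figure for each culture is 100 × (cells with any speck outside scars) / (cells assessed). Keep a separate record of ruptured or completely stained cells.

Finally, revisit the DAPI test. Yeast seem to mend small holes so promptly, using calcium, that uptake can understate wounding severalfold. Expose undigested cells to DAPI for 15 minutes in plain medium, residue, 20 mM EGTA, and residue with EGTA, keeping the pH matched. Heavy staining in only the last condition points to holes that normally reseal.

In your review, call the main figure "phosphatidylserine exposure outside scars." It does not capture all past injury, and the EGTA figure may include sensitization by the chelator.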